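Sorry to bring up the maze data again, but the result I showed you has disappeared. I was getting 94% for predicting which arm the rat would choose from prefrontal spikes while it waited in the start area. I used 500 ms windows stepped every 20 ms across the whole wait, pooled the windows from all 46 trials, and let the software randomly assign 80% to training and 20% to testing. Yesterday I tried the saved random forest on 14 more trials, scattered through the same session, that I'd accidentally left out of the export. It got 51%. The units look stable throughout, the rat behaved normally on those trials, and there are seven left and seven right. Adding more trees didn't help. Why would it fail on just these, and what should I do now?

There's probably nothing special about those 14 trials. The 94% almost certainly came from leakage between training and testing. Neighbouring 500 ms windows stepped by 20 ms share 96% of their data, so a random split gives nearly every test window a near copy in the training set. The forest only had to recognise the trial and recall its label. The forgotten trials were its first independent test, and more trees can't fix that.

To confirm it, shuffle the left and right labels between whole trials and rerun your original pipeline. If it still scores around 90%, you've shown the leak.

There may still be a real choice signal, since 14 trials are too few to exclude a modest one. I'd redo it like this:

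- Use all 60 trials in stratified five-fold cross-validation, keeping each trial's windows together. In scikit-learn, use StratifiedGroupKFold with trial number as the group.
- Start with one spike count per unit per trial, in a window chosen beforehand, such as the last second of the wait. Pooling the whole wait could dilute a late signal. If the rat decides when to leave, also test windows timed from the start of the wait before claiming prediction, since aligning to departure can make slow fluctuations look like an early choice.
- Use L2-regularised logistic regression or shrinkage LDA, which usually suit this few trials better than a forest. Do any scaling, unit selection and tuning within the training folds.
- Report balanced accuracy across trials, and compare it with 1,000 trial-label shuffles run through the same pipeline. Expect to need roughly 62 to 65% to beat chance.
- If it works, check that it adds something beyond the previous choice and reward, and the rat's position and head direction, since prefrontal firing reflects all of these.

If it stays at chance, try the same decoder after the rat has entered the arm, as a positive control. Success there suggests the pipeline works and any signal during the wait is too weak for one session, so analyse more sessions separately and combine their scores. And there's no need to apologise. This is a common mistake, and your own check caught it.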